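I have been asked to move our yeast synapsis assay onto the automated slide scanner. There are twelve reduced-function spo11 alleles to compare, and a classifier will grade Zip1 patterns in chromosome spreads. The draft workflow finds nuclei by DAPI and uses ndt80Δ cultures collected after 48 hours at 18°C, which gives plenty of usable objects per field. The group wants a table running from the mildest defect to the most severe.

The cultures matter more here than the classifier. Held in prophase that long, some severe mutants go from occasional stretches of synaptonemal complex (SC) to some SC in almost all nuclei, probably because residual Spo11 keeps cutting. Others hardly improve. The scanner could therefore count perfectly and still deliver the wrong order. Treating all twelve alike cannot cancel an unequal response, and an arrested wild type would look reassuringly normal.

I will have the scanner find the right stage in freely progressing cultures.

1. I need isogenic diploids homozygous for each allele, with intact NDT80 and no other prophase block.
2. I will fix the incubation temperature, because cold worsens many of these alleles.
3. Each strain gets a pilot series to locate its peak of Red1-positive nuclei and SC, which sets the harvest. For a slow background, I would look around 30 hours at 18°C. For SK1 at 30°C, my first guess would be hourly samples from 3 to 7 hours.
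4. I will stain Red1 alongside Zip1 and select objects on Red1, which builds during prophase and is gone by the first division. I need at least 100 per sample, and will add slides if I fall short.
5. The classifier must treat zero or one Zip1 line as no SC, since a lone line may be a polycomplex. Two or more mean partial SC, and lines across the whole nucleus mean full SC.
6. My table will give (partial + full)/Red1-positive nuclei and full/(partial + full).

The order should persist at neighboring times and roughly follow crossing over in unarrested cells at the same temperature. I will measure that physically or in spo13 dyads, since choosing fully viable tetrads can roughly double the estimate for severe mutants.

Whether brief arrest biases SK1 is unsettled. Finding out would take parallel arrested and NDT80 cultures.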